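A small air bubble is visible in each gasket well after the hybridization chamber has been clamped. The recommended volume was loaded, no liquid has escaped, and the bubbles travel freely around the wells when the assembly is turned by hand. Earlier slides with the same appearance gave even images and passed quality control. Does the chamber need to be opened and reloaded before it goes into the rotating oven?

No, it can go straight into the oven. A freely moving bubble is meant to be there, because it mixes the hybridization solution across the array as the chamber rotates. Opening the assembly would only risk losing sample or causing a leak.

Only a bubble that stays in one place leaves a patch of weak signal, and a firm tap of the chamber on the bench usually frees it. Since yours all move, balance the rotator and run at the usual temperature and speed.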